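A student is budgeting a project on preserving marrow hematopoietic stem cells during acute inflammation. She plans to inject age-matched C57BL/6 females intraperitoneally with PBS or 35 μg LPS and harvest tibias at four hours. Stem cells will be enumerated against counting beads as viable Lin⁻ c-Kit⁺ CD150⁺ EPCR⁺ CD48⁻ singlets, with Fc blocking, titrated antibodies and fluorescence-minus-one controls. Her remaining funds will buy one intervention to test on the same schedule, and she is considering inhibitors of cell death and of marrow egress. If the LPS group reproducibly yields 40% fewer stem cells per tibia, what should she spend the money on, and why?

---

Choosing between death and egress presumes that 40% fewer gated events means 40% fewer stem cells. To be counted, a cell must remain in the tibia, be recovered alive and still display every required marker. Beads correct for the volume acquired, while Fc blocking, titration and fluorescence-minus-one controls address staining and gate placement. Omitting Sca-1 avoids its familiar inflammatory induction. None of this establishes that the other markers stay constant after LPS.

Four hours is short for losing so many largely quiescent cells. Some death is possible, and mobilization can begin within hours, but substantial inflammatory egress generally develops later. Depletion through division and differentiation would be slower still.

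Surface proteins can disappear within minutes. EPCR and c-Kit can both be cleaved by ADAM17, a protease activated by LPS and inflammatory signaling, and c-Kit can also be internalized. A living stem cell could therefore stay in the marrow while falling outside the gate. This would happen reproducibly, with every staining control looking correct, and neither proposed inhibitor would be expected to restore the count.

Her existing files offer a free check before any purchase. She can examine lineage-negative, CD150-positive, CD48-negative cells while relaxing the EPCR and c-Kit gates separately and together. Dimmer staining with preserved absolute numbers would favor marker loss, although the broader population is less pure. Disappearance without a corresponding gain in dim cells would reopen the case for real depletion.

Marker loss is the most likely explanation, with shedding a plausible but less certain mechanism. Provided the reanalysis agrees, the money should go to an ADAM17 inhibitor given just before LPS. A restored count should be described as preservation of the surface phenotype, since it would not prove that any cells had been saved, and the inhibitor also reduces TNF release.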